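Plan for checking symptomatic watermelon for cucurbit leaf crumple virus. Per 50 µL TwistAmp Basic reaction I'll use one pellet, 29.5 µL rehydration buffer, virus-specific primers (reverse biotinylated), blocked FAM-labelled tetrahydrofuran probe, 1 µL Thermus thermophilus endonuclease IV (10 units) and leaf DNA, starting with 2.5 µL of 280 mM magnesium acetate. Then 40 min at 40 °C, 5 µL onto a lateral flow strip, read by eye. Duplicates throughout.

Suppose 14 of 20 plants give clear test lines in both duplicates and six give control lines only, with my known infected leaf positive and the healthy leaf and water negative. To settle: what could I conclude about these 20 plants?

A test line forms when the strip captures molecules carrying both FAM and biotin. Here those should arise when the probe pairs with viral amplicon, endonuclease IV cuts at the tetrahydrofuran site, and the unblocked probe is extended along the biotinylated strand. Without virus, the labels should stay separate and only the control line should appear.

The labels could also be joined through primer and probe artefacts, off-target amplification of watermelon DNA, or carried-over amplicon. To explain these results, however, such a signal would have to appear in both duplicates of 14 plants while sparing six others, the healthy leaf and the water. General background would reach the negatives too, and sporadic contamination would tend to split duplicates, so neither is likely.

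Signal could instead be lost because the Thermus enzyme is working well below its optimum temperature. TwistAmp Basic supplies no probe-cleaving nuclease of its own, so this activity matters, but the infected leaf control shows that ten units for 40 minutes is sufficient. An individual sample could still fail through poor extraction, inhibitors or little virus in the chosen leaf, since the control line only confirms that the strip ran. Clear, concordant results in 14 plants argue against a widespread problem, leaving just the usual limit on a negative result.

The reasonable conclusion is that 14 of these 20 symptomatic plants, or 70%, are infected with cucurbit leaf crumple virus, and that six have no detectable virus in the tissue sampled. The strips do not measure viral load or exclude coinfection, and the percentage does not describe the whole field. If the six need a diagnosis, the next step is to sample fresh young leaves and include other viruses that cause similar symptoms.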